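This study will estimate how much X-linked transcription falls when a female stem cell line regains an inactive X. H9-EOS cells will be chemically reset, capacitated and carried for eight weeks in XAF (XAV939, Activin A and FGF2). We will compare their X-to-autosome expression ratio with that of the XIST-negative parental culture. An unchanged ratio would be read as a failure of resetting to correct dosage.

Eight weeks in XAF is long enough to lose bulk XIST, so an unchanged ratio could reflect restoration followed by renewed erosion. The marks last longer in E8, which we will use instead, sampling after capacitation and by week three. At both times, nuclei lacking both an XIST cloud and an H3K27me3 domain will count as eroded. XACT will not decide the score, because it can accompany both marks. We will estimate dosage correction from these early samples, with retained marks verified and silencing confirmed by nascent RNA-FISH.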